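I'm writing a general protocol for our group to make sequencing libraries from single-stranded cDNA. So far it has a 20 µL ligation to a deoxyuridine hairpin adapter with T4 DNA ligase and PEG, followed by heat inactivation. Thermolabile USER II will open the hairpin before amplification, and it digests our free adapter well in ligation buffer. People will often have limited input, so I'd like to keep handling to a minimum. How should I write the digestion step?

Require column purification before the digest, even for limited input. The spent, heated ligation leaves roughly 90% of ligated hairpins uncut, although free adapter cuts readily in ligation buffer. Cleanup sacrifices around 10% and makes most of what remains cleavable.

Have users dilute to 50 µL with water, bind to silica suitable for short single strands, and elute in 16 µL water. They should add 2 µL of 10× CutSmart and 2 units of USER II in 2 µL, hold at 37°C for 15 minutes, and purify again. Specify a stem dU. Recovery at trace input is uncertain, so have them measure it with a product-sized oligonucleotide.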